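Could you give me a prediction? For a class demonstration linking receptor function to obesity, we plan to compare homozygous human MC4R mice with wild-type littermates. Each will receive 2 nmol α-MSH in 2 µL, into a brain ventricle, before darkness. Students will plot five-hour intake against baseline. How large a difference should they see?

You are relying on a single powerful stimulus to display a partial defect. With input to spare, even an inefficient system delivers its whole response. Dendritic cells that have lost some antigen-displaying molecules can still excite T cells normally when given ample peptide, probably for this reason.

Your α-MSH is similarly ample, so expect both groups to cut their intake about equally. Students would wrongly conclude that the receptor is sound and the obesity must arise elsewhere.

The knock-ins' reduced sensitivity shows near 40 pmol, a fiftieth of your dose, and is masked by 200 pmol. Use both of those doses plus vehicle, checking beforehand that 40 pmol is near the least that works in your wild types. Students should then see a gap at the low dose that closes at the high one.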